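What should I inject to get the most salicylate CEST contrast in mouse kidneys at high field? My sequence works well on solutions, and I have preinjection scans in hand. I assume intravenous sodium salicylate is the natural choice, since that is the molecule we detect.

Test aspirin DL-lysine too, even though it is silent in a tube. Esterases turn it into salicylate within minutes, and better delivery can apparently outweigh that brief delay. Kidney contrast may climb faster and reach about three times what salicylate itself provides.

After checking tolerability, give 100 µL of either fresh 300 mM solution intravenously. Follow 1 − saturated/unsaturated signal at +9.6 ppm for an hour, subtract baseline, and compare the peaks at 30–40 minutes. Data behind that ratio are limited, so rely on your own comparison.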